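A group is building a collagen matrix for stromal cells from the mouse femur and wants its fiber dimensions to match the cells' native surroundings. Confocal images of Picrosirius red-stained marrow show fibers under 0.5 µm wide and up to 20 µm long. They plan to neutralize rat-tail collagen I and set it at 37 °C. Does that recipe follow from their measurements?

Fiber measurements arise because collagen molecules join lengthwise and sideways into strands, which appear as ridges in an image. Ridge length and width therefore reflect how far assembly proceeded, and the target dimensions determine how much it needs encouraging.

Suppose the target were bundles over a micrometer wide. Ordinary gels would be too fine, and even setting at 4 °C would probably be insufficient. One would then use 8 kDa polyethylene glycol at 100% fractional volume occupancy and 37 °C. Longer chains at that occupancy enlarge fibers less, possibly owing to viscosity, and uncrowded collagen lies at the finest end.

Here the target is below 0.5 µm in width and at most 20 µm in length, which is already the scale of uncrowded collagen. It follows that the planned recipe is right.

Neutralize to pH 7.5, dilute to about 1.1 mg/mL and incubate for an hour at 37 °C. Confirm the match with confocal reflectance and the same ridge analysis for gel and marrow, remembering that such narrow widths approach the optical limit.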